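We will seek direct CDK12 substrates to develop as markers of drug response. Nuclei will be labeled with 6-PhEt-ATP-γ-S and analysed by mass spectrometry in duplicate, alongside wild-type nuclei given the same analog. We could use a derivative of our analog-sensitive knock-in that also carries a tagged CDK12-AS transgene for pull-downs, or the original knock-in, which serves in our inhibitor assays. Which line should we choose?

Review: Use of the analog by other kinases is the usual objection, but your wild-type control covers that.

The choice turns on whether success in switching an enzyme off predicts success in collecting its products. It need not. Activity that matters greatly to a cell may generate little new product in a tube, perhaps because there is little enzyme, or because its targets arrive already modified.

The original knock-in looks more physiological, yet endogenous CDK12-AS can miss even the polymerase II C-terminal domain. You would risk choosing markers from a list that omits most of the recoverable sites.

Take the transgenic derivative, since a knock-in adequate for inhibition can label too weakly for mapping. First show by immunoblot that it contains more kinase, and by immunoprecipitation that the tagged protein binds cyclin K. Compare both lines on a thiophosphate ester blot, where the derivative should be clearly stronger. Because surplus kinase may reach unnatural targets, favour markers whose phosphorylation also falls in inhibitor-treated cells with endogenous kinase levels.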